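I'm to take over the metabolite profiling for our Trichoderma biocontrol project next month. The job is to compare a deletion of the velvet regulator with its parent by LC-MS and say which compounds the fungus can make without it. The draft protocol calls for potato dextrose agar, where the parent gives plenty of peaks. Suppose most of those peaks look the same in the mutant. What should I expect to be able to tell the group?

I could say only that the regulator is dispensable for those compounds on that agar. In laboratory Aspergillus niger lacking LaeA, the medium giving the most compounds can hide losses that show on another. That makes masking a risk for my fungus, but I can't predict whether it occurs or which medium would expose it. I'll grow both strains in triplicate on our agar and a contrasting one, then compare mutant-to-parent peak ratios on each. I'll call a compound independent only if the parent makes it on both and the deletion changes neither, and I'll name both media.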